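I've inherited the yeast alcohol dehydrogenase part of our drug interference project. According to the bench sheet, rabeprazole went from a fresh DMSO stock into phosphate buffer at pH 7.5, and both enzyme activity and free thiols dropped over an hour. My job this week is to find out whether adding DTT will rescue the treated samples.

My instinct says disulfide, but this rabeprazole was never acidified. It could have formed a DTT-resistant adduct, probably with cysteine sulfur attached to benzimidazole C2. The evidence is slim, so I need to test this enzyme directly. I'll add 5 mM DTT partway through inactivation and watch for an actual increase, because leveling off would only mean I've quenched the drug. I'll also compare thiols in spun, desalted samples before and after 15 minutes of reduction. If neither measurement rebounds, I'll suspect a resistant adduct and plan on fresh enzyme.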